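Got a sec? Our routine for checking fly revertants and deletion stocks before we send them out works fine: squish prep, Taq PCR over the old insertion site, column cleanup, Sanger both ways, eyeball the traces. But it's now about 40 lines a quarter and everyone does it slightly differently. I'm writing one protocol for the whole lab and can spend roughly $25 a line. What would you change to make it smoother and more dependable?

I'd standardise your method with two real changes. First, replace the columns with enzymatic cleanup, or have the sequencing provider do it. PCR, cleanup and two reads should usually come to $12 to $20 a line.

Second, sequence more widely, once per line, before calling a revertant precise. A clean site can coexist with a tiny indel 1 to 2 kb away, though how often is unknown. Cover the whole gene, its promoter and at least 2 kb either side of the site, and compare with the parental stock. Until then, label it "insertion site intact, flanks unsequenced". Deletions that explain their phenotype need only the junction check.

I'd write in these details:

- Squish single flies in 50 µl of buffer with fresh proteinase K at 200 µg/ml, incubate for 30 minutes at 37°C, then inactivate for 3 minutes at 95°C. Prepare two per line, keeping one as a backup.
- Use 1 µl in a 25 µl hot start master mix reaction, with one validated primer pair and program per junction. Keep primers at least 100 bases from the junction.
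- Batch monthly, with wild type, parental insertion and water controls, and run a gel before submitting.
- Align traces to an annotated reference in Benchling or SnapGene. A junction passes with the expected band size and both reads agreeing across it.
- Record whether the fly carried a balancer, since its wild type copy can pass for a precise excision.

Nanopore amplicon sequencing, often about $15 a sample, is better for products over a kilobase or heterozygotes with mixed traces, though less reliable in homopolymers. For a small gene, one long amplicon in place of the Sanger reads keeps the wider check within budget. Either way, send the alignment and primer details with each stock so the recipient can recheck it.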